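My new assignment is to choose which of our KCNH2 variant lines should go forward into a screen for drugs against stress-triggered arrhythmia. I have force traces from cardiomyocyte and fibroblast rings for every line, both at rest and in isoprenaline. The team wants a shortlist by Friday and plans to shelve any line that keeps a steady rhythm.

A rushed shortlist could discard the very lines we need. These variants can make sympathetic neurons hyperactive, and isoprenaline can smooth a rhythm that those neurons would disrupt, even with propranolol present.

Before shelving anything, I'll fuse each line's sympathetic organoids to its rings, give 30 µM nicotine under 100 nM atropine, and measure how much interbeat interval standard deviation rises over baseline in the first 30 seconds. Evidence across variants is sparse, so I'll include innervated controls and neuron-free rings. Friday's list must stay provisional for about twelve weeks.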